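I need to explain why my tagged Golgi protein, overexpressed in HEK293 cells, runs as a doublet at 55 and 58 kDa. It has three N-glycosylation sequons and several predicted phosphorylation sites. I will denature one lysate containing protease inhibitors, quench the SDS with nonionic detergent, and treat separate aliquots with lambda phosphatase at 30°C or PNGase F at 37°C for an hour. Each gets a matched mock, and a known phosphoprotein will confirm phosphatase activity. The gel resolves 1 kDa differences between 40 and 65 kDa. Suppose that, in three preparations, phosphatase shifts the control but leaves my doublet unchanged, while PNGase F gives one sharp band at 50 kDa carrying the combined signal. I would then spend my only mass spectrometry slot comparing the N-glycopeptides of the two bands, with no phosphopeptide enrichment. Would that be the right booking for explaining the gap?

The most informative result is that both bands become one when their N-glycans are removed. If the 3 kDa gap came from cleavage, an alternative start site or an independent modification such as O-glycosylation, I would expect two bands to persist lower down. My gel resolves 1 kDa differences at 50 kDa, so a surviving gap of that size could not hide inside one sharp band.

Could one form simply have disappeared during the hour at 37°C? The product carries the combined signal, which argues strongly against selective loss, and the protease inhibitors and matched mock cover degradation during incubation. Incomplete digestion would tend to leave extra bands, whereas I get a single product in three preparations.

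Phosphorylation has only site predictions in its favour. The phosphatase shifted its control, and denaturation should have exposed the sites on my protein, yet the doublet stayed put. The protein may still carry phosphates that do not affect migration, but those would not explain the gap. Even a resistant phosphate on the polypeptide would remain after PNGase F, so it is hard to see how it could separate the original bands and leave no separation afterwards. Enriching phosphopeptides would spend material on a question these results give me little reason to pursue.

What remains open is how the glycosylation differs. The upper band might carry one more occupied sequon, since a single glycan can account for roughly 3 kDa on a gel, or the same sites might carry differently processed chains. Overexpression could encourage either, which limits what I can say about the endogenous protein but does not affect my explanation of this doublet. Comparing the sequon-containing peptides from each band, in their glycosylated and unoccupied forms, addresses exactly that distinction.

I am confident that the gap depends on N-glycans, though less certain that all three sites will give good spectra. I would book the slot for the N-glycopeptide comparison as planned, without phosphopeptide enrichment.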